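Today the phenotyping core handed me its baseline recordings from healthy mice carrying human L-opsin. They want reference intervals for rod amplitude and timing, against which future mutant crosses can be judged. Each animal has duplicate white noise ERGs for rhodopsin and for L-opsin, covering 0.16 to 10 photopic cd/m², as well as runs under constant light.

A rushed table would define a "normal rod N1" near 40 ms at the bright end, when that trough could really be an inverted cone-like P1. Every future mutant would then be judged against the wrong component. Size will not warn me, since the reversed response at roughly 2.5 to 10 cd/m² nearly matches the directly driven cone response.

So I need to settle shape first. I will cross-correlate with pigment excitation to get a trustworthy sign, doing the same for the constant-light runs. For each rhodopsin trace above that noise, I will calculate signed r against the dimmest rod trace and against the negated L-opsin trace at equal luminance.

I will derive intervals only where the normal rod shape survives. Reversed traces go on a separate sheet exactly as recorded, and contribute no zeros to the averages.

Experience varies among labs, so I should find our own boundary, if we have one. I will also compare duplicates, especially near 2.5 cd/m², where they may barely agree.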